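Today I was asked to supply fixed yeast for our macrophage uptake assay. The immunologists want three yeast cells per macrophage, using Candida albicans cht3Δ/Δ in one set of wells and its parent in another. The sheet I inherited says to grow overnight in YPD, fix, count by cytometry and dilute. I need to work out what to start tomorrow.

The missing chitinase catches my eye, because in YPD broth this mutant stays in clusters, and three counted events could mean a dozen cells. It should separate on poor agar, so I will pour Winge plates with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Both strains get 24 hours at 30°C, then another 14 after restreaking. I will scrape them straight into PBS and wash before fixing. With little evidence behind this, I will check separation microscopically. I will also record the growth conditions, which can affect the wall.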